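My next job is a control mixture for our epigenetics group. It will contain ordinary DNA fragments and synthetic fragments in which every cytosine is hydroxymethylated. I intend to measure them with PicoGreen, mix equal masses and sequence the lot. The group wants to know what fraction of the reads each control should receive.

Equal readings may not mean equal reads. Qubit-pooled T4 DNA, whose hydroxymethylcytosines also carry glucose, gets roughly double to three and a half times its share with single-stranded ligation and almost disappears with multiple displacement amplification. My fragments and dye differ, so that factor may not transfer. I'll start with ligation and compare NanoDrop-to-PicoGreen ratios for the cleaned stocks. If the modified stock's ratio is clearly higher, I'll weight its mass by its ratio over the ordinary stock's and recalculate provisional shares. I'll set the final targets after checking those against a pilot library.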